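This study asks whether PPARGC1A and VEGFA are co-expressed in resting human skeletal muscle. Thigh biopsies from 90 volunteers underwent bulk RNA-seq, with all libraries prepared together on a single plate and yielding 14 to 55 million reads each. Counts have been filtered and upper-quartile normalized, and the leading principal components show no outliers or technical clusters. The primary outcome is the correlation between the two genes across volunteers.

Test each normalized gene against log library size before estimating the primary outcome. Counts often grow disproportionately with library size, so global scaling can leave trends that manufacture or conceal correlations, despite a single plate and unremarkable principal components. Roughly 95% of the Spearman coefficients should fall within ±2/√90, about ±0.21. Plot both target genes against library size too. If dependence is negligible, retain the current normalization. Otherwise, regress each gene's log expression on log library size and correlate the residuals, acknowledging that biology linked to library size is also removed.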